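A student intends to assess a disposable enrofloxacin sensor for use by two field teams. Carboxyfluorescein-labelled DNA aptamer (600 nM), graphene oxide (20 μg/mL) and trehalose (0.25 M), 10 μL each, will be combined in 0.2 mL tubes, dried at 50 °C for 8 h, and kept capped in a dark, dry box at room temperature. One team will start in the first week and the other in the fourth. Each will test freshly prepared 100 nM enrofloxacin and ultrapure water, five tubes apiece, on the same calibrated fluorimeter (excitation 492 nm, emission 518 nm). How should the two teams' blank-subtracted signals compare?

Let's list what differs between the teams. The recipe and fluorimeter are shared and the standard is fresh, so the main difference is about three weeks of dry storage.

Could the sensor age in that time? Each tube holds 6 pmol of aptamer and 0.2 µg of graphene oxide in roughly 0.9 mg of trehalose. That is thousands of times more sugar than either by mass, enough to embed them, keep the sheets apart and greatly slow their movement. This matters because blank subtraction removes a change in background but not a loss of responsiveness. If the aptamer became irreversibly adsorbed or the sheets aggregated, the later signal would change. We would need substantial mobility or chemical damage for that, most plausibly from moisture softening and crystallising the sugar. Capped tubes in a dry box make this unlikely, and darkness protects the dye. The harshest step, eight hours at 50 °C, is shared by both sets.

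Does the water blank match the sample? Fluorescein is sensitive to pH, so acid or alkali used to dissolve enrofloxacin could produce a signal that the blank doesn't cancel. At 100 nM, though, the drug itself barely affects pH, and carryover from a concentrated stock should be tiny and similar for both teams if they prepare it the same way. Enrofloxacin's own fluorescence needs ultraviolet excitation, so it adds essentially nothing at 492 nm.

We should therefore expect the two teams to obtain about the same blank-subtracted signal, within tube-to-tube scatter, using the same rehydration volume and incubation time. There is no good reason to expect a substantial drop by week four.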